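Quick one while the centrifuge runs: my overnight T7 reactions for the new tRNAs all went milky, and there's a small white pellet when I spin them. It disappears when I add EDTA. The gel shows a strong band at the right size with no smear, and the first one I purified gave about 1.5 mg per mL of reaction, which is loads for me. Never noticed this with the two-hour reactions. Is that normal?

Yes, that's normal. The white material is almost certainly magnesium pyrophosphate. Each nucleotide added releases pyrophosphate, which precipitates with magnesium once enough builds up, and EDTA dissolves it by taking the magnesium away. Your two-hour reactions probably never made enough to turn cloudy. With a clean band and 1.5 mg per mL, you simply have productive reactions.

For the rest of the batch:

- If you use DNase, do that step before adding EDTA, because the enzyme needs magnesium.
- Add EDTA at pH 8 in slight excess over the magnesium, usually about 50 mM final, and mix until clear. This also releases any RNA caught in the pellet.
- Purify as you did the first one. Clear the cloudiness before any ethanol precipitation so that the solid doesn't follow your RNA through.

If you'd prefer clear reactions next time, add inorganic pyrophosphatase at about 1 to 5 units per mL at the start. It sometimes improves yield by keeping magnesium available, but there's no need to change a protocol that is working this well.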